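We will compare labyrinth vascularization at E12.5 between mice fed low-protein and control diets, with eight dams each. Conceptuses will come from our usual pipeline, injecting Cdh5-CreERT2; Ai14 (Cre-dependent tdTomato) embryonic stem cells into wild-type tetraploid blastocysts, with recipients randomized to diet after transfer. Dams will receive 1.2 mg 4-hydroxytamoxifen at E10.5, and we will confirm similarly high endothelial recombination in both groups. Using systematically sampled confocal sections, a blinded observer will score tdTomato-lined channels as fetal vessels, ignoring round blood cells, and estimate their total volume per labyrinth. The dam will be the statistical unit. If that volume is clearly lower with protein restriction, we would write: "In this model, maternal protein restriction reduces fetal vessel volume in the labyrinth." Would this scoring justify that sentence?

For this sentence to hold, I need tdTomato to mark fetal vessels, leave maternal blood spaces unmarked, and do so equally on both diets.

The shakiest assumption seems to be that Cdh5 means endothelium. Trophoblast can express VE-cadherin too, and trophoblast lines the maternal spaces, so in an ordinary cross I would worry about scoring the wrong circulation. But which cells carry the transgenes here? The trophoblast comes from the wild-type tetraploid host, while the stem cells supply the epiblast, including the allantoic mesoderm that forms labyrinth endothelium. Host trophoblast has neither Cre nor reporter, so it cannot turn red whatever it expresses. The pipeline provides the specificity that the promoter alone might lack.

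Could fetal vessels be missed? Tetraploid cells contribute little to epiblast derivatives, and vessels sprouting after the E10.5 pulse inherit the label from their parent endothelium. Diet might alter 4-hydroxytamoxifen handling, but confirming similarly high recombination covers that. Some blood cells may be labelled through hemogenic endothelium, but round cells are excluded.

Next I need the number to mean volume. A vessel fraction could fall merely because trophoblast expanded, but the endpoint is total volume per labyrinth, sampled systematically and scored blind. A smaller labyrinth with proportionally less vessel would still fit the sentence, which makes no claim about density or mechanism.

That leaves attribution to diet. Tetraploid complementation and 4-hydroxytamoxifen may both affect placentas, but both groups receive them, and "in this model" accommodates any interaction with diet. Randomizing after transfer guards against biased allocation of embryos, and analysing by dam avoids treating littermates as independent.

I find nothing that calls for another marker or control. I would proceed as planned, and a clearly lower volume would justify the sentence as written.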